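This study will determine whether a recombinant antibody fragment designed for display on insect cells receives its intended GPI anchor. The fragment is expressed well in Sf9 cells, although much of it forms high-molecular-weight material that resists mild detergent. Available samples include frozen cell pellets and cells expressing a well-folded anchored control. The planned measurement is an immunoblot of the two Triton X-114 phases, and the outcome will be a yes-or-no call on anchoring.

The detergent-resistant material suggests aggregation, which can make an anchored fragment partition as though it had no lipid. Native partitioning will therefore serve only as a comparison.

For the primary analysis, total lysate will spend 45 minutes in 3 M guanidine hydrochloride ahead of any phase separation. It will then be diluted in Triton X-114 buffer to approximately 0.5 M and separated at 37°C. Because that concentration can still suppress the anchor-cleaving phospholipase PIPLC, the aqueous phase will be removed and the detergent phase diluted twelvefold, to around 0.04 M. Parallel 600 µL reactions will receive 8 U PIPLC or buffer for 2.5 hours at room temperature before a final separation and blotting of equal proportions.

A positive call will require PIPLC to reduce the detergent signal. A matching aqueous increase will not be required, as PVDF retains delipidated protein poorly. A negative result will be considered only if the anchored control shifts. Otherwise, the assay will be repeated with an extra wash and verified enzyme. The conditions derive from sparse evidence on other proteins, and conclusions will remain qualitative.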